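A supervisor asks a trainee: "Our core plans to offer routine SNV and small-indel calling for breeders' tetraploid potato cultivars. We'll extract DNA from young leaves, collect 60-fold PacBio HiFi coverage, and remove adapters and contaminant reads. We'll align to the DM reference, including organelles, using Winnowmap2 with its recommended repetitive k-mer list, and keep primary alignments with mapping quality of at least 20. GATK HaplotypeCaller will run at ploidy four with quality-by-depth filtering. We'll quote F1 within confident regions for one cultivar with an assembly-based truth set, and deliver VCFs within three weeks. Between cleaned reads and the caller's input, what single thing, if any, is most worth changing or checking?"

What HaplotypeCaller sees is the set of bases stacked over each DM position. At 60-fold coverage we expect about 15 reads per haplotype, so an alternate allele in a quarter of the reads looks like a simplex variant. We would see nearly the same thing if reads from an extra, slightly diverged copy elsewhere had landed there. Conversely, a site looks homozygous reference if the haplotype carrying the variant never aligned.

Random HiFi errors will rarely imitate 15 concordant reads, although homopolymer indels will remain weaker calls. Adapters and contaminants are removed, organellar reads have their own targets, and keeping primary alignments avoids counting alternative placements. Missing read groups would stop GATK outright, so they would not silently corrupt a delivery.

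Winnowmap2's repeat weighting and our mapping-quality cutoff address ambiguity among copies present in DM. But DM represents a single haplotype, and cultivars carry a great deal of duplicated, inserted and rearranged sequence that it lacks. A read whose true origin is missing can have one clearly best match at a related locus and receive high mapping quality. One extra copy would contribute about 15 of 75 reads, or 20%, which we cannot reliably distinguish from the expected 25%. Those bases are accurate, so quality-by-depth filtering can pass them. Long reads help where they reach unique flanks, but not within duplications longer than the reads.

Would our F1 expose this? It would only partly, because confident regions generally favor places where the assembly aligns cleanly to DM, while breeders will receive calls beyond them. Raising the mapping-quality threshold or swapping aligners would not supply the missing sequence.

The main surviving risk is confidently misplaced reads producing believable variants and wrong dosages, so read placement is the thing to check. We should map the benchmark cultivar's reads to its own assembly and ask whether their retained DM alignments fall at the corresponding loci. Where they do not, we should exclude those intervals from routine calling, recognizing that other cultivars will have additional problem regions of their own.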